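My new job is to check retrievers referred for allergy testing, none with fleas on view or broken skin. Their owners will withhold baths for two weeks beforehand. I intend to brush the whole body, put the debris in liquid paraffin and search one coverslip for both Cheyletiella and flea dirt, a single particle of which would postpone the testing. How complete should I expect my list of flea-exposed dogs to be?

The obvious worry is that shampoo will have removed the evidence, but these dogs will have gone a fortnight unwashed. What bothers me more is that I would be declaring something absent after one visual search through clutter. A rare fragment probably escapes notice there because it looks so little different from its surroundings, while material that dissolves can colour an area much larger than itself.

My clutter is dander, and my fragment is digested blood that paraffin won't spread. The list will therefore run short, and dogs with fleas could go on to an unnecessary allergy workup. The size of the gap can't be reasoned out, but limited evidence suggests that a slide made from half the debris misses nearly half of the dogs that slide and wet paper detect together; how much mounting all of it would help is unknown.

Paper does better mainly when there are just a speck or two, so it belongs in my routine. Before opening the paraffin, I'll divide each sample. Half goes on white blotting paper with three drops of water, to be dried for ten minutes, tapped clear and inspected for red halos. Meanwhile I'll scan the rest in oil at ×40. Either finding postpones testing, and I'll write "not detected" only when both are blank.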